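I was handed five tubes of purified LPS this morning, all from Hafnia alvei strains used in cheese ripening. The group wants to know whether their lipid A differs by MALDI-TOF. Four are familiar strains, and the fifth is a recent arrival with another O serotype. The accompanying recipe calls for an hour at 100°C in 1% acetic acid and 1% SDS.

My instinct is to skip a time course, since the bond I am cutting sits in the conserved core. But that assumes too much. Another serotype might have another core. That link is unproven, yet if the newcomer resists, its intact LPS will hardly register and I could mistake a minor fraction for the whole.

So I need spare material, two extra days and a pilot beside a strain I know cleaves. I will silver-stain a gel with matched treated and untreated loads, plus a one-tenth untreated load. If the remaining ladder is weaker than that last lane, I have about 90% cleavage or more and can keep the recipe.

Otherwise I will try 2% of both reagents, then 4%, pulling hourly aliquots for four hours each time. The bulk gets the gentlest treatment that erases the ladder.

Escalating also commits me to comparing spectra with a fresh preparation hydrolyzed differently, in 1 M acetic acid at 100°C for 1.5 to 4 hours. Even then, losses of 80 or 131 Da could be my own doing.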